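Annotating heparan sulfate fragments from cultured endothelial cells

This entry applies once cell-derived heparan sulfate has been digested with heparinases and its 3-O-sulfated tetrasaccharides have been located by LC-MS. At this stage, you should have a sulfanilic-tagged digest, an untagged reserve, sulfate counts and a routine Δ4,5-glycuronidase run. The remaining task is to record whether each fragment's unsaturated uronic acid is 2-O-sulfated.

Marking every glycuronidase survivor as 2-O-sulfated risks recording sulfates in the wrong place. Tetrasaccharides of this class commonly resist with a free 2-OH too.

1. Dilute 100 µL of tagged digest threefold in 5 mM sodium phosphate, pH 7.0. Incubate with 20 milliunits of Δ4,5 2-O-sulfatase alone at room temperature for 24 hours. This step matters most because it probes the position directly.

2. Include untreated digest and, if available, a 2-O-sulfated tetrasaccharide, so that an unchanged peak is interpretable.

3. Score sulfation when a peak falls and one 79.96 Da lighter rises elsewhere in the chromatogram. Inspect existing peaks, since the product may already be present.

4. Do not demand that glycuronidase cleave the product, which may also resist.

5. Examine the untagged reserve for a maximum displaced about 2 nm downward from roughly 232 nm. This sign of 2-O-sulfation is subtle, so run both reference types identically.

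6. Accept concordant results and flag others as tentative. Evidence outside heparin is thin, so verify key assignments against standards.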